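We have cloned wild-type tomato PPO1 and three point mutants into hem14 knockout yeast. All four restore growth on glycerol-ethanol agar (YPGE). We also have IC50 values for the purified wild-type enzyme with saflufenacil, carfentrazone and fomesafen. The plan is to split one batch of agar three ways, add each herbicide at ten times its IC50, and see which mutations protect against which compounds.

A mutant stands out only if wild type stops growing, which depends on the herbicide concentration inside the cell. An enzyme IC50 ignores delivery, and plates can need 200–600 times that value. At tenfold, everything may grow.

Weak acids probably enter uncharged, and that fraction is 1/(1 + 10^(pH − pKa)). For saflufenacil, with pKa 4.4, this gives 96% at pH 3 but 2.5% at pH 6. Yet carfentrazone is weaker at pH 3, which the formula cannot explain. It follows that each herbicide needs its own empirically chosen medium.

Prepare YPGE at pH 3 and pH 6, acidifying after autoclaving and cooling. Spot wild type on both, with twofold dose steps around 500 µM saflufenacil and 100 µM carfentrazone. These are provisional starting doses. Choose for each compound the pH and dose that nearly abolish growth, then compare the mutants there in about four biological replicates, against controls matched for pH and DMSO.

Fomesafen may spare wild type at both pH values. Mutant growth then proves nothing, so assay the enzymes instead.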